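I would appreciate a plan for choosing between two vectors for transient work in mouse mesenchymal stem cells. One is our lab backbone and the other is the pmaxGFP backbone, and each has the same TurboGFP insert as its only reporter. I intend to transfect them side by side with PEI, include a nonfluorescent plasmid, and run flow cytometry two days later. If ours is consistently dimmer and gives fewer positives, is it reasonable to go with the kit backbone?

Yes, that would be a sound decision. Comparisons with the kit plasmid go wrong when it carries its original GFP and the other vector carries TurboGFP, because the kit protein gives higher brightness and percent positive in transiently transfected cells like yours. Both of your backbones express the same TurboGFP insert. The protein's properties apply equally to each, and a consistent gap reflects how the vectors perform.

Go ahead with the plasmids you have. Grow the cells to 50 to 80% confluence in six-well dishes. For each well, mix 2 μg DNA with a fixed dose of 2 to 5 μg PEI in 250 μl serum-free DMEM, and let it stand for 15 minutes at room temperature. Aspirate the medium, add the mixture drop by drop, and top up with 2 ml complete medium.

At 48 hours, gate on intact cells and use your nonfluorescent sample to set the threshold. Read percent positive and mean intensity of positives at face value, and adopt the kit backbone if it leads on both.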